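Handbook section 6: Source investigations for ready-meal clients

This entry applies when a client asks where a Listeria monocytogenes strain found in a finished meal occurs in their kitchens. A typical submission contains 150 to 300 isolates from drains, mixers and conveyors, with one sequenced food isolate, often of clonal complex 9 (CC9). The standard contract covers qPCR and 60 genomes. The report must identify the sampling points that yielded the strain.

1. List the site's CCs, or the sector's if records are lacking, to decide assay order.

2. Set Ct cutoffs just above the early true positives, using known positives and negatives at similar DNA input. Borrowed cutoffs can accept wrong-CC signals and eliminate real matches.

3. Run the target assay, but **never exclude on a negative result**. The CC9 marker lmo1118 can be present in the food isolate and missing from the same clone in a drain.

4. Assay negatives for other CCs, most frequent first. Only a clear positive justifies removal, so intermediate results stay unassigned. Skip this step if all negatives can be sequenced.

5. Confirm the species of unassigned isolates and book their sequencing first, because matches lacking the marker collect here.

6. Fill the run with target positives from varied places and dates, adding a few excluded isolates to audit the calls. If space is short, sample both candidate groups and list the remainder as unresolved.

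7. Report matches by genome-wide distance, since marker status does not define a strain. Record how many the assay missed, because this varies between clones.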